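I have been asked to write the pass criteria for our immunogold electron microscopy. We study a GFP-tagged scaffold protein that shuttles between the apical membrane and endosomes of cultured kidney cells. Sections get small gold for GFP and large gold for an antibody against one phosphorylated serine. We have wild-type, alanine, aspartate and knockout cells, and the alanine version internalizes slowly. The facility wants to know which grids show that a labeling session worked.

The usual rule would demand large gold on the wild-type apical membrane and none on either mutant, which could make me discard good grids. Small gold counts all the protein, while large gold counts only the phosphorylated share. Slow alanine uptake hints that this share is leaving the surface, so the most crowded membrane may have none.

I'll first blot wild-type, phosphatase-treated, alanine and aspartate protein together. If aspartate binds while the dephosphorylated and alanine forms barely do, I'll try it as my detection control. Phosphatases cannot remove its epitope, so it can label where wild type doesn't.

Next I'll block recycling, confirm that small gold accumulates in endosomes, and count both particle sizes at the surface and inside, with and without the block. Alanine cells and a knockout also lacking cross-reacting relatives get identical treatment.

If independent sessions bear this out, a pass means that aspartate labeling follows GFP, trapped wild type gains internal large gold, and negatives don't. The precedent is one antibody in fluorescence imaging, so my cutoffs must come from our own grids.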